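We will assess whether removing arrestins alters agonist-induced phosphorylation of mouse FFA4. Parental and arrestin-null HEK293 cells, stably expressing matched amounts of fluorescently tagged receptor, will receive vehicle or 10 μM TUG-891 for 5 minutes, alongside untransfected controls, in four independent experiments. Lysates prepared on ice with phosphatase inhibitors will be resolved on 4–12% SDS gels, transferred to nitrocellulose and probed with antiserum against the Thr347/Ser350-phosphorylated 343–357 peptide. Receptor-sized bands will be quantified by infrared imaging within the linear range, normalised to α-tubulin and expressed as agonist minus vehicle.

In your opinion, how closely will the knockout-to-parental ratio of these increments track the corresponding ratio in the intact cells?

The ratio should follow the one in intact cells closely. Cold lysis with phosphatase inhibitors preserves the phosphorylation present at five minutes, receptor expression is matched, and the bands are measured in the linear range.

What could undo this is an antiserum that also recognises unphosphorylated receptor or an unrelated phosphoprotein of similar size. To distort the ratio, however, that extra signal would have to change with agonist. Total receptor will barely change in five minutes, and internalised receptor is still in the lysate, so binding that ignores the phosphates appears in both vehicle and agonist lanes and subtracts out. A steady background protein cancels in the same way. An unrelated protein would have to respond to TUG-891, migrate with the tagged receptor and bind antibodies raised against this particular FFA4 sequence. That is an unlikely combination, and the untransfected lanes would expose most unrelated bands.

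The straightforward reading therefore holds. Within the scatter of four blotting experiments, the ratio is a good estimate of how arrestin loss changes net agonist-induced Thr347/Ser350 phosphorylation at five minutes.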